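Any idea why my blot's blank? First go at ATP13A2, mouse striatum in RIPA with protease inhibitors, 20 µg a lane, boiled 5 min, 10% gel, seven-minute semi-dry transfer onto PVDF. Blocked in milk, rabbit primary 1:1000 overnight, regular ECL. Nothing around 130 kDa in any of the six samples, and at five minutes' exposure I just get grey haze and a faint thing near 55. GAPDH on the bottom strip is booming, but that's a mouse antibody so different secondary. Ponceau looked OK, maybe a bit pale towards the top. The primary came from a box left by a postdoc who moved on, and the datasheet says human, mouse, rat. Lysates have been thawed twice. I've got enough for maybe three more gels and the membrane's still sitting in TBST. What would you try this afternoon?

My best bet is that boiling aggregated the ATP13A2, a multipass membrane protein, and the short transfer lost more. An untested secondary or tired primary comes next.

1. Check detection first. Spot 1 µl of rabbit primary on nitrocellulose or activated PVDF, block, and apply your anti-rabbit and ECL. No spot means trying fresh secondary. The 55 kDa band doesn't prove the primary works.
2. Run one gel from lysate that has never been boiled. Warm it in reducing sample buffer at 37 °C for 15 to 30 minutes and load 40 to 50 µg on a 7.5% or gradient gel. Use just two samples, with a boiled lane for comparison.
3. Wet transfer at 100 V for 90 minutes, kept cold, with 10% methanol. Keep the stacking gel on to catch aggregates, and Coomassie the gel afterwards to see what stayed behind.
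4. Incubate with primary at 1:500 overnight, wash well, and use high-sensitivity ECL, since the protein is scarce.

Meanwhile, rewash the old membrane and try the sensitive ECL on it. Two thaws are unlikely to explain a complete blank.

If you can borrow lysate from ATP13A2-overexpressing cells, include it, ideally with knockout brain. A blank positive control after these changes means buying a knockout-validated antibody before using another gel. If only the control works, enrich membranes from fresh striatum.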